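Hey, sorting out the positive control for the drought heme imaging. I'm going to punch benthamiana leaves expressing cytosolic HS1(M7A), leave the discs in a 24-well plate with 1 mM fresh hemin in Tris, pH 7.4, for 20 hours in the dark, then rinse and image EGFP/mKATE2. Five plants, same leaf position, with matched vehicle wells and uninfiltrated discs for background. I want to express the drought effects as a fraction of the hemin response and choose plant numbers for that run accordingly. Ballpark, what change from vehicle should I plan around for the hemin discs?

Heme binding quenches EGFP while largely sparing mKATE2, so the textbook expectation is a lower ratio, perhaps by half if a mostly empty sensor fills. M7A binds weakly enough that it probably has room to respond, and 1 mM sounds overwhelming. The question is how much reaches the cytosol you image.

The discs are only soaking, so the cuticle blocks most of their surface and entry is mainly through the cut rim. Hemin aggregates readily at pH 7.4, even when fresh, and sticks to walls, membranes and plastic. I would expect much of what enters to stay near the damaged edge, which you will presumably avoid imaging. Whatever reaches intact cells then faces binding proteins and degradation by heme oxygenase, with 20 hours available for feedback on heme synthesis. The labile cytosolic pool could end up almost unchanged.

Your vehicle wells cover darkness and wounding, and uninfiltrated discs cover autofluorescence. Neither establishes delivery. Retained hemin also absorbs blue light more strongly than red, so a drop near a stained rim need not mean sensor binding.

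I would plan around essentially no change from vehicle, with perhaps a 0 to 10 percent decrease in the disc interior, which five plants may not resolve. Labs have had mixed results on whether a hemin soak moves the sensor, though. That range is a judgment, and I am more confident that the soak will be an unreliable calibration than I am of the number. Dividing drought effects by such a response would give unstable, inflated fractions.

So report drought as the change in ratio relative to watered plants, and size that run from the variation between plants and the smallest effect you care about. If you still want a hemin control, first pilot infiltration into the leaf with imaging over a few hours, alongside a sensor version that cannot bind heme.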